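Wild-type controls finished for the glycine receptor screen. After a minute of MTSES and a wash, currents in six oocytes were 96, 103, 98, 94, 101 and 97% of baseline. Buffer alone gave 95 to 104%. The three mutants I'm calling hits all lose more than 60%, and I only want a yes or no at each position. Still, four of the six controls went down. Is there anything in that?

No, those controls are clean. They average about 98% of baseline, and their spread is essentially the same as with buffer alone. If each oocyte were equally likely to drift up or down, at least four of six would go down about a third of the time. Even a real 2% loss would have no bearing on hits that lose more than 60%.

Call the three positions positive and report wild type alongside them as 98 ± 3% (mean ± SD, n = 6). When you write up the others, describe them as showing no functional effect, since a cysteine can react without changing the current.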